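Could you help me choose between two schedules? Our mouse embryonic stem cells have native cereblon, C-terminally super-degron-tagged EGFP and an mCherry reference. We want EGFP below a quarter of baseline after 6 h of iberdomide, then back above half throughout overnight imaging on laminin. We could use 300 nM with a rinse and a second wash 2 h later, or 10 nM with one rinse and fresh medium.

Your first schedule assumes that more cleaning afterwards can offset more drug beforehand. That trade is unreliable with a very potent compound. The benefit levels off as the dose rises, while the after-effects can keep growing, probably because cells hold on to some of it. Nobody has established that mechanism here, but the practical outcome is known.

Your 300 nM lies in the range, 100 nM to 1 μM, where tagged EGFP makes a false start. It is up at 3 h and lower again at 6 h, and a wash at 2 h improves neither that level nor the next day's. You could start imaging on an encouraging signal, then blame the fading on bleaching or on the cells' biology.

Take the 10 nM schedule, because it is the lower dose that makes washout succeed. Native mouse cereblon needs only about 0.1–1 nM for half-maximal degradation of this reporter, so you sacrifice hardly any speed and should have about 15% left at 6 h. Expect roughly 70% of baseline 3 h after rinsing, and a similar level at 24 h. That satisfies both your limits, though it isn't full restoration.

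Run one pilot by cytometry, reading before treatment and at 0, 3, 6 and 24 h after washout, with vehicle wells rinsed alike. Provided the 3 h level is maintained, start your imaging 3 h after the rinse.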